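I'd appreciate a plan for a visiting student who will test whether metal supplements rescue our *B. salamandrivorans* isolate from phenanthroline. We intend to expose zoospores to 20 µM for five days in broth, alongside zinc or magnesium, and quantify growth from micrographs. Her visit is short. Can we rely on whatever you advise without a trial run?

Add four days in plain medium after exposure, and judge the metals then. Neither gives detectable rescue while the chelator is present, but both partly restore later growth.

Have her run solvent, metal, chelator and combined wells across independent harvests, with 100 µM ZnCl₂ or 20 mM MgCl₂ from the beginning. She should image on day 5, change all wells identically, and image again for spore retention. On day 9, she should use matching settings, distinguish sporangia from precipitate, and compare combined with chelator-only wells at both times.

You can adopt the controls, handling and comparison without a trial. The metal doses and schedule are working choices too, although the timing is not a proven optimum. What you cannot assume is that your isolate responds at the same chelator dose, or at all, because the benefit is known from one strain.

Build that check into her first run with 4, 20 and 100 µM phenanthroline, expecting only 20 µM to separate the groups. Go higher if they recover equally and lower if neither recovers. Report a late advantage as improved recovery, and a persistent tie as no detectable benefit under those conditions.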